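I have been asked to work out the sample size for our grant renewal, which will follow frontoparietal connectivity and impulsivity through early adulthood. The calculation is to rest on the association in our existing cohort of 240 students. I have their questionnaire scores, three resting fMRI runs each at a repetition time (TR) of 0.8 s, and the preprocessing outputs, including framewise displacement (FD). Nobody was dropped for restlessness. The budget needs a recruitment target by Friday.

The natural first move is to regress connectivity on impulsivity and mean FD, then feed that effect into a power calculator. But impulsive students might lie still and occasionally jerk, while others wobble continuously to the same average. If that difference reaches connectivity, I would be budgeting to detect something partly artifactual.

So I need a fuller description of each trace. Seven numbers cover its distribution: mean, median, standard deviation, skewness, log maximum, and the shape and log scale of a gamma fit. Two cover its spectrum: the proportion of variance at 0.01–0.08 Hz, and the log of variance above 0.08 Hz divided by variance at 0.005–0.01 Hz. I will use a maximal overlap wavelet transform, whose level j runs from 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. That makes levels 1–3 my fast band, 4–6 my middle band and 7 my slow band. Three Hurst estimates from MATLAB's wfbmesti cover persistence.

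Those last five features are unreliable in single runs, which is a good reason to average all twelve within each student. Then I will standardize across students, compute principal components and see whether two random halves give matching loadings. I will also test impulsivity against each score and feature, including the minor components.

How many scores belong in my model? Five is only a starting guess with thin support. I will regress them out of connectivity and try predicting the leftovers from the twelve features by partial least squares. While prediction beats a permutation null, I add another component and repeat. I must finish this before trusting any effect size.

Finally, I will show the impulsivity effect under both mean FD and component adjustment, and power the renewal on the latter, allowing for its uncertainty. I cannot assume which way it will move. Shrinkage could partly be lost trait variance, and whatever survives could still involve breathing or global signal.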